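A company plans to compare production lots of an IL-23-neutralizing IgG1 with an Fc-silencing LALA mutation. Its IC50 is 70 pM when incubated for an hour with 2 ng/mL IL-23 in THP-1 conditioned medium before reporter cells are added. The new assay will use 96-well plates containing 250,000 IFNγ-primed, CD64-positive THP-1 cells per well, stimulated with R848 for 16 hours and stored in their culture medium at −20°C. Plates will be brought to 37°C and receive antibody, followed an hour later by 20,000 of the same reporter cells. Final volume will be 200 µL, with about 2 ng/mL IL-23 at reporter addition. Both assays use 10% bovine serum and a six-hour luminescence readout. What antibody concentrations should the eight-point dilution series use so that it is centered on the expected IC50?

The natural center is 70 pM, provided the new format doesn't change how much antibody is free or how much target it must neutralize.

I'll start with the target. At roughly 55 kDa, IL-23 is 2 µg/L ÷ 55,000 g/mol, or about 36 pM. That is high enough to influence the IC50, but it is the same in both assays, as are the serum, preincubation, reporter cells and readout time.

Could CD64 soak up antibody? If I allow a generous 100,000 receptors per cell, 250,000 cells supply 25 billion. Dividing by Avogadro's number and 200 µL gives about 0.2 nM. That could matter for a tightly binding wild-type Fc, but LALA greatly weakens binding. Even assuming a residual dissociation constant of 100 nM, the bound fraction would be about 0.2 ÷ 100, or 0.2%.

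Could the THP-1 cells internalize antibody or keep making IL-23? Freezing at −20°C in ordinary medium should kill nearly all of them, and the IL-23 concentration is specified at reporter addition anyway. Lysed cells release proteases, but IgG is robust and serum supplies inhibitors.

Free p40 could compete if the antibody recognizes that subunit. However, the original measurement was already made in THP-1 conditioned medium, so secreted p40 is not a new ingredient, and I have no stated reason to predict a large shift. Debris might lower the luminescence, but that should mainly change the signal's height rather than its midpoint.

I would therefore use a threefold series of approximately 3,240, 1,080, 360, 120, 40, 13.3, 4.4 and 1.5 pM, as final concentrations in 200 µL. Its geometric center is √(120 × 40), or about 69 pM. I am fairly confident that the IC50 will fall within about twofold of 70 pM, with both plateaus covered.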